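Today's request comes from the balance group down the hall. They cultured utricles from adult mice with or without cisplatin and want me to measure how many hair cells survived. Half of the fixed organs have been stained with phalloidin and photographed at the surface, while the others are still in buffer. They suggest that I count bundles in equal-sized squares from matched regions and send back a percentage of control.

I don't yet know that a bundle means a cell here. In neonatal cochlear explants, cisplatin can strand bundles without bodies, making survival look a few points too good. I can't assume that rate for adult utricles. If many cells shed their bundles and live, the error could even run the other way.

So I'll stain some spare organs from both groups with phalloidin and anti-myosin VIIa, take stacks through the epithelium, and check each bundle for its own body. I need individual slices for this, as a projection could lend it a neighbor's. Only connected pairs qualify as intact, and bundleless bodies get their own column.

For each group, I'll work out d, the fraction of bundles that have no body. Intact survival is then bundle-based survival × (1 − treated d) / (1 − control d). If both kinds of mismatch are negligible, their surface counts will serve. Otherwise I'll double-label everything and report intact cells relative to control, with the bundleless bodies alongside as damaged but possibly living cells.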